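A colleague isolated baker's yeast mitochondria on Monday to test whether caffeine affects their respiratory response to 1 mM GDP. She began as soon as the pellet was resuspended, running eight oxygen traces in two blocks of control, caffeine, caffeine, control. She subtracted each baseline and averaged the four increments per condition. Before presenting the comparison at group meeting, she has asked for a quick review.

The control mean needs redoing because it includes the preparation's first GDP response. That increment can be about fivefold larger than the lasting level that follows, making caffeine look inhibitory. Symmetrical blocks correct steady drift, but cannot cancel a single early drop. Show trace one separately and treat the remainder as provisional. Next time, reserve an untreated opening trace, start controls 15–30 minutes later, and begin the blocks only once two consecutive increments agree within normal repeatability. Finish with another control, as this pattern has been established in only one strain.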